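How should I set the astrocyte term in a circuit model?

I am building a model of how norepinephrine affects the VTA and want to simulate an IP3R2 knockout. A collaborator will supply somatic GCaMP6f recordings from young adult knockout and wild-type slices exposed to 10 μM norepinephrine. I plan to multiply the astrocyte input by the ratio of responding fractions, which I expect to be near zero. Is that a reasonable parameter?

That ratio could come out near 0.9, and neither it nor zero would describe the knockout well. Most knockout VTA somata can respond, but the large wild-type oscillations give way to a sustained signal with about a third of the height and half the first-minute area.

Ask to see the wild-type recordings first, because responses are robust in some labs and absent in others. Flat wild types cannot calibrate a genotype effect, and your collaborator would then need hippocampal slices as a positive control.

From the raw traces, calculate (F − F0)/F0 with a pre-drug F0, as a running baseline can swallow sustained signals. Find where the whole field exceeds its baseline mean by two standard deviations. Over the next minute, retain somata exceeding their own baseline mean by four standard deviations, and extract their maximum, area and time course.

Check separately before extending the fit to later times or natural release. For this bath condition, fit an oscillating wild-type input and a smaller, sustained knockout input to those measurements.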